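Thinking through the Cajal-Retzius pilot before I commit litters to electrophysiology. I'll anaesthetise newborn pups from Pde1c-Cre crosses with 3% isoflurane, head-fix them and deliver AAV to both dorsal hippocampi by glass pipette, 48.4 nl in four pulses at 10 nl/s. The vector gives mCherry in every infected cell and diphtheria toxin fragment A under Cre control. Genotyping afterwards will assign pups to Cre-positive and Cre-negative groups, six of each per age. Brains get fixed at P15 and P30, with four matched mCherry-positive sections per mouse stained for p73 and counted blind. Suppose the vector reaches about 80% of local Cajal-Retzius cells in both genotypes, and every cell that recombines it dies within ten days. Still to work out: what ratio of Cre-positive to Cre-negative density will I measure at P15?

Both genotypes get the same anaesthesia, injection and vector, so any loss from the procedure should cancel in the ratio. Cajal-Retzius cells also die naturally after birth, but that lowers both densities by about the same proportion at a given age.

Timing works. Allowing a few days for expression and recombination, then up to ten for death, killing should be essentially complete by P15. Other infected cells keep their mCherry, so I can still find the injected region after ablation, and p73 counts the survivors whether or not they were infected.

The surviving fraction is 1 − (0.8 × the fraction of infected cells that recombine). Cre acts efficiently on these vectors and the line targets Cajal-Retzius cells, so that fraction should be high. Complete recombination gives 0.20, and 90% gives 0.28. Either is a large enough drop to see with six mice per group, averaging the four sections within each mouse.

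I expect a Cre-positive to Cre-negative density ratio of about 0.2 at P15, or slightly above, within the injected region.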